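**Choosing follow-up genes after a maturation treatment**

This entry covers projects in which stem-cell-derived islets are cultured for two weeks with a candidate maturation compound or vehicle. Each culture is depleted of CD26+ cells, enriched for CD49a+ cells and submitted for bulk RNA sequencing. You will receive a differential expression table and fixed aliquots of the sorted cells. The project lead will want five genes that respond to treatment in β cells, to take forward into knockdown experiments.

These libraries can contain δ-cell RNA, because δ cells may co-purify with β cells. Laboratories disagree on how much, so check yours.

1. Stain sparsely spread aliquots for insulin, somatostatin and DNA, since an insulin/SLC18A1 panel leaves δ cells unidentified.
2. Count several hundred cells each, dividing somatostatin-only cells by all nuclei to estimate carryover.
3. Compare carryover between treatments, adding it as a covariate if replication permits, because shifts mimic regulation, especially of SST and HHEX.
4. Co-stain shortlisted gene products with both hormones to avoid pursuing δ-cell genes.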